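Many transfer RNA genes can be missing from a draft bacterial genome of almost full length. I've been reading why: they cluster in repeats longer than the sequencing reads, and those regions drop out during assembly, however many reads are collected.

My other reading was on reptile blood parasites. Primers meant for Hepatozoon can amplify a relative instead when both are present, leaving a clean trace of only one. The mechanisms differ, but each method loses particular sequences while producing something that looks complete.

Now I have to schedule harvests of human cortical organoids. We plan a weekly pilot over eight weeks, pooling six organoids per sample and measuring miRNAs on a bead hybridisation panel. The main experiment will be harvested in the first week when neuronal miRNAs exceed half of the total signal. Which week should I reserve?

My threshold also trusts one method to represent a mixture, and whatever that method loses enlarges everything else. The beads correspond to the assembler or the primers, and a poorly captured neuronal miRNA to the missing genes or parasite. The neuronal share would read low, so I'd harvest late or conclude that the organoids never get there.

I can't assume that these beads have such a gap. But the nCounter human v1 assay can, inexplicably, miss miR-124 when qRT-PCR indicates that it dominates induced neurons, so that is where I'll look first.

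I'll save RNA every week and run qPCR for miR-124 and the other miRNAs I expect, even those at background. I'll include two anchors measured well by both methods and confirm that their fold changes agree. If something abundant is missed, I'll substitute anchor signal × 2^(anchor Cq − target Cq), averaged over the anchors. Then I'll recompute all shares and reserve the week when the corrected curve crosses half.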